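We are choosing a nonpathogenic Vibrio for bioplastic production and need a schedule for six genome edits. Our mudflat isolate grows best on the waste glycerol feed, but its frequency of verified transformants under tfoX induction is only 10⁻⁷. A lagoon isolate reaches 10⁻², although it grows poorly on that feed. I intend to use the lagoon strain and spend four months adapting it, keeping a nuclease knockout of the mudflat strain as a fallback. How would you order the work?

Begin by retesting the host choice, since a plasmid swap could save those four months. TfoX needs a partner regulator, QstR, to turn on DNA uptake and integration. If the mudflat strain makes too little, your screen could understate its capacity a hundredfold or more, and a nuclease knockout would leave that shortage in place.

1. Build an inducible operon with tfoX followed by qstR.
2. Test it beside tfoX alone and empty vector in both hosts, using 300 ng of donor with each host's own 3 kb arms.
3. Divide resistant colonies by viable cells, and rank the hosts again from replicate log frequencies. The lagoon strain will probably barely move. The mudflat strain's rare, real transformants make it a good candidate, though there is too little precedent to promise a gain.
4. Under the best condition, supply an unselected edit with the marker and genotype resistant colonies to find the fraction carrying both. Good marker recovery alone does not establish multiplex performance.

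If the mudflat strain now edits adequately, choose it and schedule your rounds from that fraction.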